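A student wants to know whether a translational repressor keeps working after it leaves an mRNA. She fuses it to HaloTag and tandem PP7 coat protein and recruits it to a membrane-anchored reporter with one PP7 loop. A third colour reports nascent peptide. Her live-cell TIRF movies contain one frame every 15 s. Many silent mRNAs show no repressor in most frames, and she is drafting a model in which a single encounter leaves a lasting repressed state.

**1. Do the empty frames show that the repressor has gone for good?**

No. Tandem PP7 coat protein typically occupies a loop for only 3–4 s in cells, despite nanomolar affinity, and new molecules keep arriving. Frames 15 s apart miss most visits. Repeated brief contact could be maintaining the silence.

**2. How should she identify mRNAs that recruit the repressor?**

She should label with about 100 nM ligand, image every 2 s for 5 min, and accept any mRNA with one colocalisation of at least 8 s. This measures recruitment, not time occupied. Only about a tenth of visits last that long, so a negative score does not prove absence of contact.

**3. What must she measure before claiming memory?**

She needs this fusion's own dwell, from about 1 nM ligand and 100 ms exposures roughly 0.3 s apart, fitted with minimal bridging and no 8 s filter. Insensitivity to laser power and shorter visits on a weakened loop support dissociation. Sparse labelling hides most arrivals, so a memory claim also requires silence to persist after further recruitment is blocked.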